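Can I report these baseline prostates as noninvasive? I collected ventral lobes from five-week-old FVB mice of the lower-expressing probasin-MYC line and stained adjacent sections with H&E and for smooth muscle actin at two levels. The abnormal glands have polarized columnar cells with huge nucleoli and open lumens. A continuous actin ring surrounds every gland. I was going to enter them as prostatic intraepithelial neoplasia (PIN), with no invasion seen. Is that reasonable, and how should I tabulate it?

Most people would read the architecture on H&E, check the muscle boundary and call these glands PIN. For your slides, that is correct.

Actin becomes misleading in this model when it is missing. Cribriform lesions often lose almost the whole sheath while still holding on to basal cells, so equating a bare gland with cancer exaggerates invasion. In that setting you need keratin 5 or p63, and a firm carcinoma diagnosis takes infiltration plus total basal cell loss. But every one of your glands has an unbroken ring. You have no bare borders to interpret and no invasion calls for a basal stain to overturn.

Go ahead with the slides you have:

1. Decide on your counting unit, such as gland profiles per ventral lobe section, and use it for every animal. Avoid counting the same lesion twice across levels.
2. Match each abnormal gland on H&E to its actin image, and record the intact sheath and the absence of epithelial nests in the surrounding stroma.
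3. Enter glands with atypical columnar cells, preserved polarity and open lumens as PIN.
4. For each mouse, divide PIN profiles by all profiles examined. Summarize across mice, and give the number of animals affected.
5. State that no invasion was identified on H&E and actin staining at two levels. That wording makes the extent of your sampling clear.

Don't upgrade anything because of the nucleoli. Very large nuclei and nucleoli are characteristic of PIN in these mice, and the earliest invasive cells actually look less alarming.

Your reading also suits the age. This line normally has ventral PIN by four weeks, whereas occasional cribriform lesions start at about eight weeks and microinvasion takes roughly a year. PIN alone is what you would expect at this baseline.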